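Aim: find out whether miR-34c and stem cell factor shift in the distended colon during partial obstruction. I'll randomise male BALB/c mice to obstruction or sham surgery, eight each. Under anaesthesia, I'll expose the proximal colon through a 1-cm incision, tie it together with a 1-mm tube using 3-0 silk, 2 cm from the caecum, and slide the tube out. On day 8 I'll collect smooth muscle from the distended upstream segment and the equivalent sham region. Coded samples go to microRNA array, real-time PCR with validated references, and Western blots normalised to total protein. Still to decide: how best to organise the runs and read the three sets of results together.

The ligature can cause local ischaemia and inflammation, but the spacer leaves a lumen and the samples come from upstream of the tie. Any inflammation or reduced perfusion in the distended wall is part of partial obstruction. Separating these from stretch would matter for a mechanistic claim, but my question is whether miR-34c and SCF shift, and the sham comparison answers that.

I'll sample at a consistent distance from the tie and split each specimen for RNA and protein. Extractions, arrays, PCR plates and gels will each contain equal numbers from both groups, in coded random order. PCR will run in triplicate and blots within their linear range, with the mouse as the unit of analysis.

The array is the screen, with false discovery correction. PCR for miR-34c and SCF mRNA, and blots for SCF protein, provide the main fold changes and confidence intervals. Higher miR-34c with lower SCF protein would fit repression, even with unchanged mRNA, without proving it. I'll report any confirmed shifts as effects of partial obstruction at day 8.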